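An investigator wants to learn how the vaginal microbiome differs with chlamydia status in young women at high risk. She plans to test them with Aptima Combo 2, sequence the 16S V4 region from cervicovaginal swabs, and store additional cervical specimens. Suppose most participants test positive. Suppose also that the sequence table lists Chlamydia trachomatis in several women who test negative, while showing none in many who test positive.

**Question 1. Can she write off the reads in test-negative women as leakage between libraries, given that the clinical test is more sensitive?**

No. In this population, such reads can mark chlamydial DNA that the clinical test failed to detect, as a small set of qPCR-confirmed cases shows. A low detection limit does not guarantee detection, since clinical sensitivity also depends on sampling. Erasing the reads risks leaving women with chlamydial DNA among her controls.

**Question 2. Should test-positive women without reads become controls?**

No. Sequencing cervicovaginal swabs overlooks about 40% of chlamydial infections, so those women remain positive.

**Question 3. How should she settle the groups?**

She should assign variants with a reference that resolves the species, such as RDP trainset 18, and identify every test-negative woman with chlamydial reads. Next she should extract their stored specimens and run chlamydial 16S rDNA qPCR in triplicate, because leakage during sequencing cannot affect another swab. Unconfirmed women keep their negative label with a flag, and confirmed women join the positive group.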